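A pharmacologist who sees a fat-linked oligonucleotide drug travelling through a sizing column with albumin naturally assumes that albumin carries it. Yet the peak can persist in plasma lacking albumin, possibly because scarcer proteins of similar size grip the drug tightly.

An enzymologist may similarly count a gel band as DNA made when a copying enzyme jumps to a second kind of template. Jumps to another copy of the first template give products just as long. In each case, position is asked to establish an identity that it cannot.

**Worked case**

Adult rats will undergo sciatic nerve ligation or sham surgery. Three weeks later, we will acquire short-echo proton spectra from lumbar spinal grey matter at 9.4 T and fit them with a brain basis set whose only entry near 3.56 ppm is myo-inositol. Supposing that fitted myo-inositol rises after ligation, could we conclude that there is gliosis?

We could not. A model offered one candidate for a position will assign it signal belonging to any neighbour. Myo-inositol, like albumin, is the familiar candidate, while glycine resonates almost on top of it. Myo-inositol may therefore be overestimated, and altered amino acid metabolism mistaken for a glial response.

In mouse lumbar grey matter, glycine appears to dominate this peak and is the likelier source of its rise in autoimmune inflammation. For injured rats, that is a suspicion to test. Fit both metabolites out to 4.2 ppm, then remove glycine and see whether residuals at 3.45–3.65 ppm worsen. Credit myo-inositol only if its other resonances, including 4.06 ppm, also rise. If its Cramér-Rao bounds mostly exceed about 15%, leave its change undetermined, and assess gliosis by staining astrocytes and microglia.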